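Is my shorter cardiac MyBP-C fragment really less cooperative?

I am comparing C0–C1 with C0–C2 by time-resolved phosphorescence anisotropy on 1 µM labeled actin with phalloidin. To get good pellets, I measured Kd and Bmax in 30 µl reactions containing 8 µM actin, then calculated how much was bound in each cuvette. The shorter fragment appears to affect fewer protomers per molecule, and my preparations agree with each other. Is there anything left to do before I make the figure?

Yes, measure binding of both fragments at 1 µM actin. Constants fitted at 8 µM are apparent values, and they may carry over for one fragment but not the other. Overestimating occupancy twofold would roughly halve your cooperativity in every preparation alike. Keep correcting for depletion, but that cannot cure an overestimate, since neglecting it underpredicts binding at lower actin.

Spin 240 µl reactions, which hold as much actin as your old ones. Match the cuvette's label, phalloidin, buffer and temperature, and span the entire titration. Take v, fragments bound per protomer, from these data alone.

Calculate θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))] from the final and initial anisotropies, then refit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Report maximal restriction, θ0 − θsat, apart from n, the approximate number of protomers affected. Claim cooperativity only if a line fits clearly worse, and check bundling by turbidity and interfilament FRET.

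This failure is thinly documented and unexplained, so apply no blanket factor. Overlaying your old prediction will show whether it affected you.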